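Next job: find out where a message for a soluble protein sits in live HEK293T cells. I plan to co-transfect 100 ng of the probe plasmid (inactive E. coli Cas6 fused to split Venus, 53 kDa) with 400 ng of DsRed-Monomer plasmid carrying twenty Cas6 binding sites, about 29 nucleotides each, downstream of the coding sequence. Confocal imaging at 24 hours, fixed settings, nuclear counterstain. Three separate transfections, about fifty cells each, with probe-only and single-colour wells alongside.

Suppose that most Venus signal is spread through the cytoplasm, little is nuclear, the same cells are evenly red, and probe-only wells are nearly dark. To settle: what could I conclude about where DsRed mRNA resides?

If this gave a wrong answer with clean controls, the likeliest reason would be that Venus marks something other than intact message. Reassembled Venus is essentially irreversible, so a probe could stay bright after release, or sit on a protected hairpin fragment after the coding sequence decays. Probe-only wells would miss both. To reverse your reading, though, these species would have to supply most of the cytoplasmic signal while intact message lay elsewhere. Cas6 binds its hairpin tightly, and a nuclear stockpile of tagged RNA should light up too, since a 53 kDa probe should have some access to the nucleus. This could blur fine detail, but is unlikely to change the compartment.

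The roughly 600-nucleotide array and its bound proteins might also hinder translation and alter the message's behaviour. However, it lies beyond the coding sequence, and the same cells are red, so at least some message is exported and translated. A moderate drop in output would hardly change its broad distribution.

You could reasonably conclude that the tagged DsRed mRNA is mainly cytoplasmic and broadly dispersed at 24 hours, as expected for a message encoding a soluble protein. The images would not tell you what fraction is being translated.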